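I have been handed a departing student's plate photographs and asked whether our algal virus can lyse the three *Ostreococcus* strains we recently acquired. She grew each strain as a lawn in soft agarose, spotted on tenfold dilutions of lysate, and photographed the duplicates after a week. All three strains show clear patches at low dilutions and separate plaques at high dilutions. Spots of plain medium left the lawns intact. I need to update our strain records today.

A plaque forms when a virus multiplies and its progeny lyse neighbouring cells. Whether lysis shows up can depend on format, so an intact lawn would have sent me to liquid cultures, just as a surviving flask would send me to agarose. But all three strains gave plaques, leaving no negative that could conceal a host. Plaques at high dilution also rule out mere damage from concentrated lysate. I will take the photographs at face value and record all three strains as lysed in soft agarose.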